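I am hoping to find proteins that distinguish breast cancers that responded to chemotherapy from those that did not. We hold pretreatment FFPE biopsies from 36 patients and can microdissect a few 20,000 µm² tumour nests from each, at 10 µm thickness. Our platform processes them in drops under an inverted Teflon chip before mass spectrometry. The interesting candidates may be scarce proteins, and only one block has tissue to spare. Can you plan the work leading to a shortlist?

Your shortlist can contain only proteins you detect consistently, so settle the extraction first. Start without dodecyl maltoside (DDM). Standard low-input recipes include it against adsorption, but a small contact patch on Teflon probably adsorbs little anyway. Expect even a low dose to cost identifications, with larger doses costing more.

Reports from different labs conflict, so confirm this on your spare block. Assign at least five matched nests each to no DDM, 0.02% and 0.1%. Search the conditions separately, then compare identifications, coefficients of variation and missed cleavages. Unless detergent wins, treat every patient sample as follows.

1. Place 13 µL of 25 mM triethylammonium bicarbonate in water on each nest. Stronger buffer is unlikely to help. If you cut directly into liquid, begin with 15 µL and finish within 40 minutes, because open drops lose about 0.13 µL per minute.
2. Turn the chip over onto a prechilled 96-well plate, whose enclosed wells limit evaporation.
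3. Give it 40 minutes on a 90 °C block, leaving the block lid off, followed by five minutes of cooling. The drops should stay suspended and shrink by only about 1 µL.
4. Pipette in 2.5 µL of 10 ng/µL trypsin/Lys-C.
5. Incubate for one hour at 37 °C with the drops hanging. Do not move digestion onto the C18 tip, where you could lose about half your identifications.
6. Acidify with 1 µL of 10% formic acid and centrifuge into conditioned C18 tips for one minute at 800 × g.
7. Acquire the spectra and search with fixed cysteine alkylation switched off.

Balance responders and nonresponders across chips and randomise the run order. Include reagent and empty-membrane blanks, since background alone can give several hundred protein groups. Finally, average normalised log intensities within each patient, compare the response groups with false discovery rate control, and shortlist proteins well above background.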